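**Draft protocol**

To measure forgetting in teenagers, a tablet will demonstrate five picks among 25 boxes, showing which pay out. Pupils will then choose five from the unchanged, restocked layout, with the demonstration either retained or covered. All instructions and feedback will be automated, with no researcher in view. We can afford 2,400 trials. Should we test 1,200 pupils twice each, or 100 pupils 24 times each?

**Comments**

Experimenter cueing is the obvious concern, but automation with nobody in view removes it.

Two trials each would leave you relying on an aggregate of people you can't tell apart. Unresponsive members then mask how strongly others change. In bacterial staining assays, for example, an unchanging ring at the liquid surface can obscure substantial growth on the bottom when both are read together.

Your bottom film would be pupils who change strategy under the cover, and whose errors would pass for mild forgetting across the year group. Hiding demonstrations leads some adults to copy them entirely, misses too, despite practice. I suspect the same of teenagers, so choose 24 trials each, enough to recognise a habit.

1. Balance demonstrations from no hits to five in both conditions.
2. Leaving out five-hit trials, calculate each pupil's proportion of exact copies.
3. Class those reaching one half as habitual copiers, checking that cutoff against the distribution.
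4. Present the condition gap with and without them before calling it forgetting.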